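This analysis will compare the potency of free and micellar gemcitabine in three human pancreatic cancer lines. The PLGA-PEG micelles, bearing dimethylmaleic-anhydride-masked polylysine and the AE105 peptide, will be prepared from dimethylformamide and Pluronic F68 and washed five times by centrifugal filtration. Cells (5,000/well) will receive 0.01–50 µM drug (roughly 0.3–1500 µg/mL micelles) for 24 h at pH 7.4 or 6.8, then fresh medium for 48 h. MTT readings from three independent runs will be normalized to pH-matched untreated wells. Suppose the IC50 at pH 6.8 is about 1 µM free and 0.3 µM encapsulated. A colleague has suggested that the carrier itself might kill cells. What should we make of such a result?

The relevant carrier dose is the one present at the IC50. The stated range gives about 30 µg/mL of micelles per micromolar drug, so 0.3 µM corresponds to roughly 9 µg/mL. PLGA-PEG is generally tolerated at hundreds of micrograms per millilitre.

The more credible hazard is polylysine, which becomes cationic as its mask hydrolyses at pH 6.8, an effect that untreated wells cannot reveal. If it makes up roughly 10–20% of the carrier, complete unmasking exposes only 1–2 µg/mL. Substantial killing by short, PEG-associated polylysine would more typically need tens of micrograms per millilitre. Explaining the shift would require the carrier to kill perhaps a quarter of the cells at about a tenth of that level. Toxicity at 1500 µg/mL is plausible, but that dose is over 150 times higher, where gemcitabine's effect should already have plateaued.

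Residual solvent and surfactant are less likely still. Five washes at roughly tenfold each reduce dimethylformamide about 100,000-fold before dosing, and Pluronic F68 is well tolerated even if some remains.

The result is best read as a real, roughly threefold gain in gemcitabine potency at pH 6.8 under this exposure schedule. Drug-free micelles would help interpret the highest doses, but carrier toxicity is unlikely to explain the IC50 difference.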